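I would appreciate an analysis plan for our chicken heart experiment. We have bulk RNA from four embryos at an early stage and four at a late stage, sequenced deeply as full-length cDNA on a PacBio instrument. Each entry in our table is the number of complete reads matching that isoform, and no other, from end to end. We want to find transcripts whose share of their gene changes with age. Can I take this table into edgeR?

Yes, use the table as it stands. Extra preparation is needed when reads fit several isoforms and software must apportion them, as commonly happens with short reads. That uncertainty inflates variance, so you would divide each transcript's counts by its resampling overdispersion for edgeR, limma or gene-level DEXSeq, while leaving them raw for satuRn.

Every read you counted belongs to exactly one isoform. There is no assignment overdispersion to remove, so the ordinary analysis applies.

1. Use edgeR 4.6 or later with limma 3.64 or later, so that you have the rewritten diffSplice.
2. Build a DGEList from your counts, with a gene identifier for every transcript.
3. Define `design <- model.matrix(~ stage)`, with the early stage as the reference.
4. Apply filterByExpr to drop transcripts with too few reads, then normLibSizes to normalize the libraries.
5. Run `fit <- glmQLFit(y, design)`. This handles the biological variation between embryos.
6. Run `ds <- diffSplice(fit, coef = 2, geneid = "GeneID")`, substituting the name of your identifier column. Each transcript's log-fold-change is compared with those of the other transcripts in its gene.
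7. List transcripts with `topSplice(ds, test = "t")`. For a gene list, choose Simes P-values if you expect a single isoform to stand out, or F-tests if you expect several to move.

I would stay with edgeR, since satuRn tends to detect little with only four samples in each group.

The evidence for that preference comes from short-read simulations and is not consistent across labs, so inspect your own fit. The biological coefficient of variation should follow a smooth trend with abundance. Histograms of the t-test and F-test P-values should be roughly uniform, with any excess close to zero. If both look right, report the transcripts that pass your chosen false discovery threshold.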